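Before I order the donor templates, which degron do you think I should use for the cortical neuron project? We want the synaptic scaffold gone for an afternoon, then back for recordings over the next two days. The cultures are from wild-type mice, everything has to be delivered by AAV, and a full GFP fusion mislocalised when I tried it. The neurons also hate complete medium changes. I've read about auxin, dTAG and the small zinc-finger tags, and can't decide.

I'd use AID2, the improved auxin system. Its mAID tag is about 7 kDa, it works in mouse neurons, and it generally reverses more readily than dTAG. The cost is an extra AAV expressing OsTIR1(F74G).

1. Place mAID and an HA epitope on a flexible linker, away from where GFP failed and from any terminal PDZ-binding or palmitoylation motif.
2. Infect around DIV 3 to 5, with TIR1 under the synapsin promoter, and allow ten to fourteen days.
3. Titrate 5-Ph-IAA from 10 to 300 nM for four to six hours, taking the lowest effective dose.
4. Wash out with six or seven half changes of warm conditioned medium, giving roughly 100-fold dilution. Better still, rinse coverslips in conditioned medium and move them into untreated sister dishes.

Choose dTAG if another virus is impractical, accepting a 12 kDa tag and often slow washout. Zinc-finger tags win if size proves decisive, but most need humanised cereblon or a tag and ligand validated in mouse cells.

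Before ordering donors, test a weakly expressed tagged cDNA for localisation and depletion. Also look up your scaffold's half-life, because many last for days and recovery needs new synthesis whichever degron you pick. The endogenous protein may be only partly back at 48 hours, so stain sister coverslips at each recording and plate extras for a later session.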